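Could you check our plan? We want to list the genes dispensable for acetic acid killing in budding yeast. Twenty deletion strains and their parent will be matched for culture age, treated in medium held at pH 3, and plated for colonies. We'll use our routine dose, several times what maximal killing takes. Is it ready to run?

Drifting pH is the usual worry, but you are holding it fixed. My concern is judging a process intact from one very easily satisfied test, since badly damaged machinery may still pass. Mice can perform memory tasks normally with a receptor missing from many hippocampal neurons, possibly because the rest suffice. Your mutants might similarly manage to die with a pathway missing, and contributing genes would land on your dispensable list.

This happens when stationary yeast die in glucose alone: 10 and 110 mM kill equally, yet the higher dose can mask three logs of rescue. Acetic acid changes its mode of killing with dose, so I suspect masking there too, though it needs checking.

First titrate the parent, making sure that any plateau isn't your plating limit. Then test all twenty at the lowest fully lethal dose and your routine one, and compare protection before listing any gene.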